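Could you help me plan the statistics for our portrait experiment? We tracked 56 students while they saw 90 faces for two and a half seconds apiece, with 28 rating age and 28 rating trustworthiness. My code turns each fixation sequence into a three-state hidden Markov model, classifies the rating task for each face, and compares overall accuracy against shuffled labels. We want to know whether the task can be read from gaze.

First, fix at least ten seeds and refit all your models under each. Initialization alone can determine whether task decoding looks significant, and pooling 90 faces does not guarantee protection. Shuffling cannot expose this, because it leaves the fits untouched.

Next, take each set of fits through cross-validation and about 2,000 student-level label permutations. The permuted accuracies should center near one half. If they are far higher, check for leakage.

Finally, give the accuracy, empirical chance level and p-value from all seeds, never just the most favorable. Mixed verdicts mean that the evidence is fragile.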